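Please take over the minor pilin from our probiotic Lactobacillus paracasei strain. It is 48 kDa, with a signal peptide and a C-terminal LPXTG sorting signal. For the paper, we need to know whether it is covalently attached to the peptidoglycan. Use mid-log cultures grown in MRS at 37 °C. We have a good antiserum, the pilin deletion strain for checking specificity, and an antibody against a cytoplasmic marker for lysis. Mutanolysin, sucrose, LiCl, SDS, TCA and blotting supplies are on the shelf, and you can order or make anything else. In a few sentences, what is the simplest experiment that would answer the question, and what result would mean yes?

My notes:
The usual test is to boil cell walls in SDS and see whether the protein stays behind until the peptidoglycan is digested. Could that give me a false yes? Lactobacilli hold plenty of surface proteins by charge or through wall-binding domains, and mutanolysin in sucrose would release those too. LiCl might leave some behind, but repeated boiling in SDS should strip them. Unbroken cells could also trap protein, so I'll bead-beat first and confirm that the cytoplasmic marker has gone from the washed walls.

A false no could come from poor digestion, since L. paracasei walls can resist lysozyme. Mutanolysin tolerates their O-acetylation much better, though, and should work once the SDS is washed out. That doesn't justify buying another enzyme.

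What does matter is that this is a pilin. Its LPXTG motif can be joined by a sortase to a lysine on another pilin as well as to a wall precursor. Much of it may therefore run as an SDS-resistant ladder near the well, and looking only at 48 kDa could make me miss it. Equally, a ladder alone proves nothing about anchoring, because unanchored pili are also covalent polymers. Long ones might even linger in the pellet, so release has to depend on the enzyme. A positive still won't distinguish the subunit at the base from one linked through the shaft, but both are covalently attached, and I can word the claim accordingly.

I'll break mid-log MRS cells of the wild type and deletion strain, boil the walls twice in 4% SDS, wash thoroughly, and incubate equal halves with and without mutanolysin. Then I'll blot the supernatants beside the SDS extracts from a gradient gel, transferring the wells too. Yes means signal, at any size from monomer upward, released only by mutanolysin and absent from the deletion strain. I'd be confident reporting that as covalent attachment to peptidoglycan, either directly or through the pilus.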